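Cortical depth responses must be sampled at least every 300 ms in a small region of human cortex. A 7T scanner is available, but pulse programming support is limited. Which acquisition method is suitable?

Use the scanner's standard 2D gradient echo EPI with a few slices perpendicular to the cortex, which needs no programming. Start with 0.8 mm voxels, three slices, TR 250 ms, TE about 25 ms, a 25 to 30 degree flip, GRAPPA 3 and 6/8 partial Fourier.

Choose flat cortex using a functional localiser, and acquire a larger volume with matched distortion for registration. Pad the head well, since through-plane motion is barely correctable. Draining veins bias responses towards the surface, so interpret superficial amplitudes cautiously.

Line scanning is better if you need about 0.25 mm depth sampling at 100 ms through one patch, but usually requires a custom sequence from another site. Standard saturation slabs have soft edges, so expect a line roughly 6 to 9 mm wide even after calibrating the gap locally, which may be too broad for your region. Spin echo EPI reduces the vein bias at a considerable cost in sensitivity, while conventional VASO is too slow.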